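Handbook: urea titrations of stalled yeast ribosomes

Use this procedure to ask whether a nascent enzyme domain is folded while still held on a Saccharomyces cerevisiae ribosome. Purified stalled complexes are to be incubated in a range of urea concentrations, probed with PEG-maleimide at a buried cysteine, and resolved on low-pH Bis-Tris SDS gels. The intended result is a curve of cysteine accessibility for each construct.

A quick reading could report cleavage or unfolding where a band has merely moved. Peptidyl-tRNA from SecM-stalled E. coli FLN5 complexes runs lower after intermediate urea, in a tRNA-dependent way. Yeast complexes may do likewise, so check.

1. Quench the labelling, then digest part of every sample with RNase A. Earlier digestion could change folding.
2. Run digested beside undigested portions across the series. Only undigested lanes separate tRNA-bound from released chains.
3. Confirm that undigested bands run higher. Otherwise, digestion failed or the tRNA was already lost.
4. If digested bands are uneven, investigate incomplete digestion, proteolysis or gel distortion, because removing the tRNA should level them.
5. If only undigested bands dip, attribute this to the tRNA and box each lane separately, since fixed boxes miss signal. If both sets are level, quantify as usual.
6. Judge folding from labelled / (labelled + unlabelled). High urea dissociates ribosomes and this check cannot show they are intact, so stay below about 3 M, and lower if your yeast complexes require it.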